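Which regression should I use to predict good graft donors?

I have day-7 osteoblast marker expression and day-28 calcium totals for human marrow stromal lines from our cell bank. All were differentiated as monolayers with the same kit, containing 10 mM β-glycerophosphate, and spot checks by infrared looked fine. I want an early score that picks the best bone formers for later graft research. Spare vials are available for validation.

Best answer: People usually regress calcium on markers, but both respond to free phosphate, which your kit releases differently by donor, culture age and feed. Your score could merely predict phosphate release.

Regenerate the training data, substituting 3 mM sodium phosphate (pH 7.4) for β-glycerophosphate. Assay acid-extracted layers for calcium and phosphate by colorimetry, avoiding PBS washes. Before fitting, flag molar Ca:P much lower than 1.63 as likely precipitate, which infrared can let through.

Not all groups find the same, so try a few lines first and confirm that medium phosphate remains stable.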